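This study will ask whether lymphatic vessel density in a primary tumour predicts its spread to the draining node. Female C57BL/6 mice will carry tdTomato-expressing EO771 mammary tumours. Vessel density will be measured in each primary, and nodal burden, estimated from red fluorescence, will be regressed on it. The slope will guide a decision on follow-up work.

The outcome variable will be tumour cell count. Raw fluorescence could obscure the relationship because follicular dendritic cells in this model accumulate tdTomato regardless of how readily tumours disseminate. Being CD45-negative, they would survive a leukocyte exclusion.

Nodes will be collected at one primary tumour size and sectioned at three or more levels. CD21/35 and IgD will locate the follicular networks, whose signal will be rejected along with that in macrophages. Although its advantage over bulk fluorescence is untested, the count of intact, reporter-filled, CD21/35-negative cells with DAPI-stained nuclei will enter the regression.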